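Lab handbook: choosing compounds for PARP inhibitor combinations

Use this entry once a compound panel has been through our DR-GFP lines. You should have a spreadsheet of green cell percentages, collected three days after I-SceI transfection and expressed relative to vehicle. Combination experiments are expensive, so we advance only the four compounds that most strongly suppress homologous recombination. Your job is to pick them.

1. Before ranking, run every compound and vehicle without I-SceI in each line, keeping the original exposure. Drug-induced fluorescence can push a strong inhibitor off your shortlist.
2. Rank compounds with unchanged background normally, since their comparison is fair.
3. Flag those adding appreciable background. Subtraction is only approximate, because the signals may not add.
4. Retest flagged compounds on pre-cut, non-replicating reporter plasmids, which bypass the integrated cassette. Include intact plasmids for each treatment to correct for expression changes.
5. Choose only after retesting, and mark plasmid-based picks as provisional, because plasmids lack native chromatin.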